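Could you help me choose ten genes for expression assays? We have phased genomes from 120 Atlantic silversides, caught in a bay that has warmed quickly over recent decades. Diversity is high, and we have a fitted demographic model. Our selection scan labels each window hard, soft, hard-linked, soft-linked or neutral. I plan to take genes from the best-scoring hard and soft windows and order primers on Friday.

First retrain with nine classes, adding partial hard, partial soft and a linked class for each, with final frequencies from 0.20 to 0.99. Your favored alleles may still be rising. A classifier taught only completed sweeps usually calls partial hard sweeps linked, even when perfectly centered, and seldom soft, so your shortlist would omit them. Retraining should recover most at little cost to the original classes. Findings vary between labs, so compare both models on held-out simulations of each class. Then choose genes from all four directly selected classes.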